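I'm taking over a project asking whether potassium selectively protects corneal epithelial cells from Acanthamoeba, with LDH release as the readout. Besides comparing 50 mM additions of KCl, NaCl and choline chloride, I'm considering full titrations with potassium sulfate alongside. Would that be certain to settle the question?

My amoeba is Acanthamoeba, and protection by sodium and choline chloride is known from Entamoeba killing human cells. Here it is only a risk, but it could make potassium look nonspecific at 50 mM. So no, titration isn't certain to settle this, since the curves might overlap, and it may be unnecessary.

I'll first test each chloride at 12.5 and 50 mM against no addition. If a control protects, I'll titrate all four salts, claiming selectivity only if both potassium salts give similar half-inhibitory potassium concentrations, clearly below the controls' values.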